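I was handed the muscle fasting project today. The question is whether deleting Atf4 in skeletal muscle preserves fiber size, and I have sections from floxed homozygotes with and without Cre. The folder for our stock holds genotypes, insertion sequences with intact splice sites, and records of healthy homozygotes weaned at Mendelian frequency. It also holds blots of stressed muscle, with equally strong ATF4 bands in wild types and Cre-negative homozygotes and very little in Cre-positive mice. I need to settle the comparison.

Normally I would compare floxed littermates with and without Cre, which fails if the insertion itself disables the gene. That has been reported for Atf4 allele MGI:4360510, where the cassette breaks the first splice donor and leaves the controls deficient too. Catching it takes junction sequencing and a comparison of induced protein against true wild types. My folder already has both. Our splice sites are intact, and our homozygotes induce ATF4 fully until Cre removes it. No further validation is needed, so I will compare mean fiber area per mouse between the two littermate groups.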